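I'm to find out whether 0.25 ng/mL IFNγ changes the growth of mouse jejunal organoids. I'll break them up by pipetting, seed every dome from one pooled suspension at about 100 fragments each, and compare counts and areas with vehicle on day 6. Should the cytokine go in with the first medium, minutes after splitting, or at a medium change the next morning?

Uneven starting material is the obvious worry, but the shared suspension takes care of that. What bothers me is that one schedule stacks a treatment directly on top of rough handling. Cells still coping with damage can succumb to something they would otherwise tolerate. T cells from the mouse brain's outer membrane reportedly survive worse when digested out before chemical stimulation, possibly for that reason.

My pipetting supplies the damage and IFNγ the second challenge. Counts would fall, and I'd call a tolerated dose toxic. Vehicle wells couldn't correct this, since they never face the combination.

So, next morning. Even 0.25 ng/mL reduces establishment when given immediately, though not after 90 minutes of recovery. I'll start in cytokine-free medium, count established organoids at 24 hours, and then dose. I'll refresh after two days and withdraw IFNγ after four, because five can deplete stem cells.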